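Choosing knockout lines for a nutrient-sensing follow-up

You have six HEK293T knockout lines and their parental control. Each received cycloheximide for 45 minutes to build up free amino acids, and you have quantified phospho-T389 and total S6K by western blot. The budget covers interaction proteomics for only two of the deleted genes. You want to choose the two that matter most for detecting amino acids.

Repeat the stimulation before ranking the genes. Cycloheximide also halts replacement of NPRL2, a subunit of the mTORC1 inhibitor GATOR1. Tagged, overexpressed NPRL2 halves in roughly 15 minutes, a rate that would leave an eighth at your harvest. A knockout that alters inhibitor turnover could therefore pass for a sensing mutant. Native NPRL2 may last longer, and its loss is not proven to drive the signal, so you cannot calculate a correction.

1. Starve every line of amino acids for 50 minutes, using dialyzed serum if required.
2. Restore normal medium concentrations with a warm, pH-neutral amino acid mixture containing glutamine. Omit cycloheximide, and hold serum and glucose steady.
3. Lyse 10 minutes later, together with mock-treated starved cells.
4. Calculate phospho-T389 over total S6K, and rank the lines by how far their response departs from the parental response.

If you need to interpret the original blots, follow NPRL2, intracellular amino acids and phosphorylation during drug treatment in each line. Unless the latter two rise before NPRL2 drops, those blots rank only responses to translation inhibition.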